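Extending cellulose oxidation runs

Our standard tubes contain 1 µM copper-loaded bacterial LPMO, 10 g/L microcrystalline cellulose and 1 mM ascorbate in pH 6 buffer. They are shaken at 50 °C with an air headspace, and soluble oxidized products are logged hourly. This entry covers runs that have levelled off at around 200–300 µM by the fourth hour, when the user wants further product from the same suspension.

1. Try fresh enzyme alone, at 1 µM, on a portion of the suspension. The LPMO can become inactive while enough ascorbate and cellulose remain for a restart. At about one ascorbate per cleavage, these readings account for only 20–30% of the supply, although bound products and side reactions use more.
2. Give parallel portions ascorbate, enzyme plus ascorbate, cellulose plus ascorbate, or nothing, at starting doses. These distinguish enzyme loss from other shortages.
3. Incubate for about 20 hours, filter and digest with endoglucanase. This reduces the oxidized products to dimers and trimers for chromatography.
4. Correct for dilution and subtract the untreated portion, so that gains are comparable. Recovery with enzyme alone, and none in enzyme-free portions, indicates inactivation.
5. Withhold ascorbate unless it improves on enzyme alone. Routinely replacing both can lower yield, probably because additional peroxide damages the fresh LPMO. The evidence covers few enzymes, so check each one.
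6. Repeat before every further addition, because the reductant will eventually be used up.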